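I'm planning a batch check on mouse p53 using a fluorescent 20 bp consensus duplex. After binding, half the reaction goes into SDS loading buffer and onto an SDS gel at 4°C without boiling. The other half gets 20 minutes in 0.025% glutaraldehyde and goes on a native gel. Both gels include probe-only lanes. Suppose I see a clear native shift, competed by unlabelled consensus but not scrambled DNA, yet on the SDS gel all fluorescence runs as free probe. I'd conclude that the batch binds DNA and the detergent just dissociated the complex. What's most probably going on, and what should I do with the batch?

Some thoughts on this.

The property being checked is sequence-specific DNA binding, and the two halves of the reaction report on it differently. p53 holds DNA through noncovalent contacts made by a folded core domain of modest stability. SDS should disrupt that domain even in the cold without boiling, and this half received no crosslinker. Free probe is therefore expected on the SDS gel from both good and bad batches.

The conclusion thus rests on the native shift, so the issue is whether glutaraldehyde could have created it. Indiscriminate trapping is unlikely, because glutaraldehyde reacts much more readily with protein amines than with duplex DNA. Sticking through the dye, or capture in aggregates, should not be competed by consensus while resisting scrambled DNA. The probe-only lanes show whether the duplex itself has a slow form, and a contaminating protein with the same sequence preference is improbable in a p53 preparation.

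Fixation could stabilize p53 oligomers on the probe or modify lysines that influence binding, so the shifted fraction need not equal the occupancy in solution. That would matter for measuring affinity or the percentage of active protein. It is very unlikely, however, to give unfolded protein the ability to recognize a consensus site, which is what this qualitative check asks about.

Most probably, then, the batch contains p53 that binds specifically, and the detergent simply dissociated the unfixed complex. The proposed reading can be held with good confidence, and the batch should be passed and used as usual.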